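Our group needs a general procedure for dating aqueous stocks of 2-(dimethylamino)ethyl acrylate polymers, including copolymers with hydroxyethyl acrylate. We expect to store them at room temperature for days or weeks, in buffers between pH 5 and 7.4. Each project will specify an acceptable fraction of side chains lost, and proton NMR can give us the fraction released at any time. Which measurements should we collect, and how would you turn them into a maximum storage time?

Hydrolysis rates for these polymers depend much less on pH than hydroxide concentration suggests. With 30% hydroxyethyl acrylate, going from pH 7.4 to 5 slows the reaction roughly tenfold, against a predicted 250-fold. The rate also falls as a solution ages. Converting between pH values or averaging over weeks will therefore give you overlong storage times.

Measure each formulation at its own storage pH and temperature. Follow the released dimethylaminoethanol fraction x for a week, with several readings in the first day, and plot −ln(1 − x) against time. Fit slopes k1 and k2 on either side of a breakpoint t1 near one day.

For an allowed loss L, calculate B = −ln(1 − L). A cautious limit is B/k1. When B exceeds k1·t1, you may use t1 + (B − k1·t1)/k2.

Then age a fresh sample for that period, recording pH and NMR before and after. Repeat with stronger buffer if the pH drifts. Approve the time if loss is more than two percentage points below the allowance, and shorten it if not.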